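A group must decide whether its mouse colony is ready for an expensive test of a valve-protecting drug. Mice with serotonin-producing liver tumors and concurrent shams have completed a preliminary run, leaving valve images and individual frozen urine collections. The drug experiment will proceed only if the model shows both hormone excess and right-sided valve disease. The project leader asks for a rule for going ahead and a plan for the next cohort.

**1. Which result should govern the decision?**

The biochemical criterion should be raised urinary serotonin relative to creatinine. Requiring a rise in 5-HIAA, the metabolite used to diagnose patients, could cancel a sound project, since it may stay close to control values in mice with remodeled valves. Serotonin can be several times higher in those same animals. Diversion into glucuronidation is a possible but unproven reason.

**2. How is that result obtained?**

Use urine collected in individual metabolic cages during the 24 hours before termination and frozen without delay. Centrifuge thawed samples for ten minutes at 2,000 × g and 4°C, then adjust them to pH 2–3. Because even tumor-bearing mice yield trace concentrations, first establish the quantification limit and dilution on some sham urine.

Determine unconjugated serotonin on a C18 HPLC column with electrochemical detection and 50–5,000 nM calibrators, or substitute LC-MS/MS with deuterated serotonin. Assay each sample's creatinine and compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

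Proceeding is justified if this value exceeds that of concurrent shams, accompanies enlarged tricuspid and pulmonary valves when plotted mouse by mouse, and occurs with spared left valves. Unchanged 5-HIAA should not veto the decision.

**3. What should the next cohort include?**

Allow about ten mice for every seven needed, since some will die or give unusable urine or images. Set any threshold from the group's own controls and validate it in the new animals. Mice bearing unmodified tumors would help exclude nonspecific tumor effects. If selective right heart exposure must be shown, reserve separate animals for right ventricular and peripheral blood, because puncture can damage valves and peripheral blood alone may reveal nothing.

The supporting evidence covers one model at one time point, and results elsewhere are mixed. The group should therefore check both analytes in its stored urine before fixing the rule, and should not read a pooled correlation as a dose response.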